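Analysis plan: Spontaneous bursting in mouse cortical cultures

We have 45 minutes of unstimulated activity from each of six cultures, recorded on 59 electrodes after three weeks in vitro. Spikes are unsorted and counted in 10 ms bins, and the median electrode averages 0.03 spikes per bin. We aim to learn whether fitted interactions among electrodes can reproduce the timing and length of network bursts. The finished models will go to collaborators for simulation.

The conventional choice, a Poisson generalized linear model with an exponential nonlinearity, can predict the next bin well yet fail to burst when left to itself. We will use saturation and negative-binomial counts, treating the count noise as part of the dynamics. That noise is concentrated inside bursts and seems to extinguish them, because runs of zeros remove excitation while large counts add little near the ceiling.

Model. Each electrode's expected count will be λ = λmax/(1 + exp(−H))^γ, with λmax and γ estimated. H will comprise a bias plus filtered spikes from other electrodes, less adaptation. Self-history filters will be replaced by five variables obeying c ← c(1 − dt/τ) + S·dt/τ, where S is the count and dt is 10 ms. Their fitted timescales and gains will be common to all electrodes.

Dispersion. Count variance will be λ + λ²/r. We will fix r at five times the median electrode's mean, about 0.15, and check that this lies near the boundary between quiet and burst counts. Other parameters will be estimated by maximum likelihood.

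Primary comparison. We will keep three versions distinct.

1. The negative-binomial fit with its own sampler will be the reference.
2. The same parameters with Poisson sampling will isolate the role of noise. We expect bursts to stay common and become longer.
3. A fresh Poisson fit will show the effect of changing the likelihood. We expect very sparse bursting, as its couplings may not sustain high activity.

Evaluation. Each version will run freely for 45 simulated minutes. One burst detector will supply durations, sizes, intervals and electrode activation order for simulations and recordings alike. Our expectations have only limited, qualitative support, so we will measure the differences without presuming their size.

Delivery. Exported code will draw g from Gamma(shape r, scale 1/r) independently for each electrode and bin, followed by Poisson(gλ), preserving the fitted distribution exactly.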